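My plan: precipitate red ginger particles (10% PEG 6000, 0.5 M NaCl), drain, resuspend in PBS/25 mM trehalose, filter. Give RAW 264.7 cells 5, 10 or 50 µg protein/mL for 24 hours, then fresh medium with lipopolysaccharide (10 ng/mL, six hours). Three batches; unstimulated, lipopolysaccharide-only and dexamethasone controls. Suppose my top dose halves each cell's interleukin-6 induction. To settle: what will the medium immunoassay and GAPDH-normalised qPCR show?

The two readouts have different denominators. The immunoassay measures interleukin-6 per well, so it depends on cell number, whereas qPCR measures transcript relative to GAPDH and largely cancels cell number. If pretreatment killed cells or slowed their growth, the medium would exaggerate the suppression. Turning a halving into a fall to one quarter would require half as many cells, while a 10% deficit would only move 50% to 45%. Ginger particles at these protein concentrations are generally well tolerated, so a large loss is unlikely, and a parallel viable cell count would reveal one.

Treated wells also receive residual PEG, salt and trehalose that the controls lack. As a rough estimate, 50 µL of retained precipitation liquid resuspended to 1 mL and then diluted twentyfold would leave 0.025% PEG and about 1 mM extra salt, alongside about 1 mM trehalose. These levels are far below those expected to cause osmotic injury. The medium change also removes most of this material, together with free particles, before stimulation, leaving little to bind lipopolysaccharide or interfere with the immunoassay.

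GAPDH could shift as macrophages become more glycolytic, but both compared groups receive the same lipopolysaccharide, so that effect should largely cancel. Hiding the suppression would require the particles themselves to halve GAPDH transcript per cell, and nothing here suggests a change that large.

Both assays should therefore show about half the lipopolysaccharide-only response at 50 µg/mL. Medium interleukin-6 above the unstimulated baseline should fall by roughly 50%, and normalised Il6 mRNA should be roughly 0.5 times the lipopolysaccharide-only value, a ΔΔCt of about +1 cycle. Both will remain well above the unstimulated values, and dexamethasone should lower both. The lower doses will probably suppress less, although the supposition does not fix by how much.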